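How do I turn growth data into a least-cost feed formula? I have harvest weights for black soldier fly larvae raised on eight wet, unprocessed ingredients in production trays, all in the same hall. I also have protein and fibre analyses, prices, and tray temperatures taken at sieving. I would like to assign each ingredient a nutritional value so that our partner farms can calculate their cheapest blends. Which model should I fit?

The standard route is to regress weight on composition and optimise with the coefficients, but those coefficients would also absorb any effect of self-heating. Wet ingredients warm at different stages. Trays that agree at sieving may have differed by upwards of 20 °C earlier. Your formula could penalise fibre for damage done by heat, then mislead farms whose trays shed heat differently.

Your earlier temperatures are unknown, so both explanations remain open. Before optimising, run the ingredients again in replicate trays, recording core temperature and sample weights daily from loading. Overlay the curves and compare when each peaks, how high, and for how long. If temperatures stay close throughout, this objection largely goes away.

If they separate, adding temperature as a covariate is unreliable, especially with a single hot ingredient. Rear each ingredient with and without cooling, keeping ration, moisture and density fixed. Check that the cooled trays follow the same curve, and base your nutritional comparison on those.

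For predicting yield on these ingredients in your own trays, the existing weights remain useful, since heating is part of that outcome.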